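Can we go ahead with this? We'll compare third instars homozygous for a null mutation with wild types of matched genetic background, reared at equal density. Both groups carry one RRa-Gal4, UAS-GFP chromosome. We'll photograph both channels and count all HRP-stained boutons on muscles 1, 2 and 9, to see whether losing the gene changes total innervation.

Best answer: Background effects are the usual objection, but you've matched for those.

The single driver copy catches my eye, because partial coverage can hide a difference. In injured mouse hearts, an activation reporter initially misses many activated cells, diluting comparisons. Likewise, one RRa copy can label only aCC in third instars, with two needed for RP2, so a knockdown may look ineffective. Labs differ on that pattern, and you can check yours in the photographs.

For this to bias your answer, though, the driver must either deliver the manipulation or select what gets counted. Your mutation is in every cell, and HRP shows the terminals regardless of GFP. Keep the single copy and count as planned.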